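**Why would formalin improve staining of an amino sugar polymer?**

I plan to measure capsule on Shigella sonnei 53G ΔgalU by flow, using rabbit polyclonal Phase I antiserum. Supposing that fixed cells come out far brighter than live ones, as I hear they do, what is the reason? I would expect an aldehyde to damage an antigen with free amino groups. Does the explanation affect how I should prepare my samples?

**Best answer:** The effect is real, but its cause is unproven. With that strain and serum, prefixed cells stain strongly and specifically, while live ones are dim and inconsistent even though they make capsule. Perhaps formaldehyde links loose capsule down through those amino groups, so that it survives handling. Alternatively, it might let antibody into the periplasm to find polymer there. Your preparation is the same either way, and fixing after staining is no substitute. Put the harvested cells in 0.5% formalin in PBS, agitate at room temperature overnight, and only then wash and stain.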